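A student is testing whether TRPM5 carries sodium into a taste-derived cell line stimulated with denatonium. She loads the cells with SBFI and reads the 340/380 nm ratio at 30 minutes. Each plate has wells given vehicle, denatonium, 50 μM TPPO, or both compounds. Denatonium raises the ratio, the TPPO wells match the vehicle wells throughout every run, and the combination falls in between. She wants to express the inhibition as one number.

Start from what makes up each reading. Let V be the resting ratio, A the rise caused by the agonist, B any shift caused by the blocker itself, and f the fraction of the rise that is blocked. If these effects add, the four conditions give these ratios:

- Vehicle gives V.
- Denatonium gives V + A.
- TPPO gives V + B.
- The combination gives V + B + (1 − f)A.

The usual estimate of inhibition is [R(agonist) − R(combination)]/[R(agonist) − R(vehicle)]. Substitution shows that this equals f − B/A, so it misleads when the blocker moves the baseline. In HGT-1 cells, 500 μM TPPO raises the signal about as much as 3 mM caffeine does, enough to hide even complete block. Knockdown must then be the primary test.

Here the TPPO wells match vehicle, so B is effectively zero and the estimate reduces to f. The student should apply the usual formula to each independent experiment and report the mean, with its confidence interval, as the TPPO-sensitive fraction. A reproducible reduction supports a contribution from TRPM5.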